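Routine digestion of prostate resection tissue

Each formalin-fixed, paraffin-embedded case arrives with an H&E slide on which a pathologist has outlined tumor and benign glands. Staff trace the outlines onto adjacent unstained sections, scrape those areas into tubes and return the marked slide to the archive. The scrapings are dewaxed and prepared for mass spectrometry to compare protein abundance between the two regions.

1. Confirm which section supplied the tissue. H&E-stained material needs bead clean-up before reduction and alkylation to avoid heavy peptide loss, probably caused by eosin. These scrapings are unstained, so the usual order applies.
2. Heat in 2% SDS, 300 mM Tris, pH 8, to extract and de-crosslink proteins.
3. Add DTT and then iodoacetamide directly to the lysate to reduce and block cysteines.
4. Bind and wash on SP3 beads to remove detergent and reagents before trypsin digestion.
5. Clean the resulting peptides, because traces of SDS can remain.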